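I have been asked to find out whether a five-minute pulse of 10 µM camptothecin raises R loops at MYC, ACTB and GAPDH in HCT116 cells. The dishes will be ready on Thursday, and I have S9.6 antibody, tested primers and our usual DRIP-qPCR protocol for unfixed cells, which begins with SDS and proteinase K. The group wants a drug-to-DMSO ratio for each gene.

My instinct is to lyse the second the timer rings, but that would understate the response. At that moment Top1 is trapped on cut DNA beside the hybrids I want. SDS would destroy its ability to reseal, leaving nicks that probably let the hybrids unwind during extraction. A short-lived gain could vanish altogether. My DMSO dishes would barely suffer, so treating everything alike is no protection.

I therefore need a resealing period for every dish.

1. At five minutes, I will aspirate and rinse with warm PBS.
2. I will add warm drug-free medium and return the dishes to 37°C for 15 minutes. This step matters most.
3. I will aspirate, add room-temperature SDS/proteinase K buffer, and scrape.
4. Before immunoprecipitation, I will add a hybrid-containing spike-in.
5. I will divide each gene's percent input by the spike-in's, then divide drug by DMSO.

Neither the spike-in nor my RNase H control can tell me about hybrids that were already lost. The 15 minutes also rests on limited evidence at selected loci, so I need spare dishes for three checks.

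One set gets immediate lysis, which should give smaller gains than recovery does.

Another set tracks trapped Top1. I will lyse in 1% SDS without proteinase K, sonicate, and add 0.1 volume of 2.5 M KCl on ice. After washing and deproteinizing the pellet, I will quantify my three genes. If they remain enriched after recovery, I will try other intervals and take the shortest that approaches baseline, since hybrids may fade too.

The last set, expressing catalytically inactive RNase H1, gets crosslinked as the pulse ends for R-ChIP. A gain present there and after recovery, yet absent after immediate lysis, would point to extraction loss.

My figure legend will state both the five-minute pulse and the 15-minute recovery.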